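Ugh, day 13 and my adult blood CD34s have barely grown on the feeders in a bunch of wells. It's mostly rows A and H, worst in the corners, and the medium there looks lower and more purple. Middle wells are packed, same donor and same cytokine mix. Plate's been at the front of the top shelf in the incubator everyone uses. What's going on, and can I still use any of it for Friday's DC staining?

That's almost certainly evaporation, and your middle wells should be fine for Friday. Edge wells lose water fastest, concentrating the salts, while frequent door opening lets humidity and CO2 escape and turns the medium purple. Comparing corner and centre volumes with a pipette will confirm it.

For this plate:

- Use the packed wells, pooling those with matching conditions. Give them a gentle half change with cytokines today if they're due or yellowing.
- Leave the stunted wells out of any yield or subset comparison, as they won't catch up by Friday. If their feeders look healthy, a half change may save some cells for setup controls.
- Move the plate to the back of a lower shelf and fill the water pan. If other people's plates are purple too, get the CO2 checked independently.

Stain one middle well beforehand with a viability dye, human CD45, HLA-DR, CLEC9A and CD1c to see how many you'll need to pool. If numbers are tight, use beads for antibody compensation and prioritise the full panel and key FMOs. Filter the harvest to remove feeder clumps.

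Next time, seed only the inner 60 wells, fill the outer ones with 200 µL of sterile PBS, and use a quieter incubator or a vented humidified box.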